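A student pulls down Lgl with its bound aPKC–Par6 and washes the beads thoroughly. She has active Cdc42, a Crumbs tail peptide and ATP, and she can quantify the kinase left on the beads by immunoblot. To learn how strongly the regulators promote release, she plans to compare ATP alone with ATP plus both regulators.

**Why might both reactions look similar?**
Isolated complexes act mostly nucleotide-free. ATP alone quickly frees most of the kinase, skipping the slow ADP exit that the regulators seem to promote.

**What should she change?**
She should first restore the stalled state with 10 µM ADP and 10 mM MgCl2, then add regulators and 100 µM ATP at 16 °C and compare initial release rates.

**How can she tell that it worked?**
Pocket occupancy is only inferred, so she should verify that ADP pretreatment slows ATP-only release and that the regulators restore it.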